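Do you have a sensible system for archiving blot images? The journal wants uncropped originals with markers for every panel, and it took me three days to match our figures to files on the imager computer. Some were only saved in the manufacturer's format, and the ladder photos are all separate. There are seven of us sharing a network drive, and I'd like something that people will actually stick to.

Use one folder per blot, with an ID that follows it from membrane to figure. Initials plus date work well, such as JM_250314_A, because nobody has to look up the next number.

1. Write the ID on the membrane edge and in the notebook, and start every filename with it, as in JM_250314_A_actin_30s.
2. Capture the marker and signal without moving the membrane, so they overlay exactly. Photograph cut membranes reassembled.
3. Before leaving the imager, save the native files, an unadjusted 16-bit TIFF and a marker overlay to the network folder. Choose the analysis export, since publication exports often rescale intensities.
4. Add a text file or notebook photo giving lane order, antibodies and ladder.
5. When making figures, record the panel, blot ID and exact exposure file in one spreadsheet per paper. Build the uncropped supplement as you go, with markers labelled and crops boxed.

To make it stick, save a shared imager protocol, tape the checklist to the monitor and require IDs on lab meeting slides. Ask IT to confirm the drive is backed up and to copy the imager's data nightly, which covers anyone who forgets.

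Copy the backlog across untouched, and organise only blots headed for publication. Sorting by acquisition time usually pairs ladders with exposures, and Fiji's Bio-Formats importer opens several manufacturers' formats.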